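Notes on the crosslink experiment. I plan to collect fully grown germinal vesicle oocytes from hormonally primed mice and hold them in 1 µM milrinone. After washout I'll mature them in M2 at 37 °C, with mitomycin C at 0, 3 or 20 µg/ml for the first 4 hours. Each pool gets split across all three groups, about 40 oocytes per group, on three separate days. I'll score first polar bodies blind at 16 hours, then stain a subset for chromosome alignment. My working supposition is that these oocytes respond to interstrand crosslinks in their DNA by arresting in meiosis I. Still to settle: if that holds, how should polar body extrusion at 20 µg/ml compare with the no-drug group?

Imagine that all three groups extrude polar bodies normally, the chromosomes look aligned, and you wrongly conclude that oocytes ignore crosslinks. The step your controls would have missed is whether crosslinks formed at all. Mitomycin C needs enzymatic reduction before it reacts efficiently with DNA, and oxygen competes with some activation routes, so drug in the dish doesn't guarantee lesions.

For that to spoil the experiment, activation would have to be very poor. Your top dose is about 60 µM for four hours, more than is routinely used to stop feeder cells dividing in ordinary aerated culture. The drug enters cells readily, and oocytes have active metabolism and a supply of reducing equivalents, so I think an absence of crosslinks is unlikely. They should also form early enough, with hours to spare before anaphase I, and should largely outlast the washout. These oocytes have no replication forks to detect the lesions, but whether they can respond without them is the very thing you are testing.

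The opposite mistake would be to count general toxicity as a damage response, since mitomycin C also makes monoadducts and reactive oxygen species. That would mislead you if the missing polar bodies mostly came from dying oocytes or ones that never resumed meiosis. Your scoring and staining should expose this, provided you record degenerate and germinal vesicle oocytes separately and stain those lacking a polar body.

If your supposition holds, extrusion at 20 µg/ml should be clearly lower than in the no-drug group, with healthy-looking oocytes that have undergone germinal vesicle breakdown but remain in meiosis I. Controls should reach roughly 70 to 90%, and 3 µg/ml may be intermediate or unaffected. The plan is a fair test, and unchanged extrusion at the top dose would count against your supposition.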